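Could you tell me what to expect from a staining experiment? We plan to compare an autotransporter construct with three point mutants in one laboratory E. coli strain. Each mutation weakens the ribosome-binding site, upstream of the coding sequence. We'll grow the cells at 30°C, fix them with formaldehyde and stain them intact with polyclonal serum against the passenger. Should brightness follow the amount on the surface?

You are comparing mutants by how much antibody they bind, and binding counts only the sites within reach. If those are better hidden in one sample, it seems to hold less. Ligands on nanoparticles, for instance, can capture little protein when the surrounding polymer is as long as their tethers, probably because it buries them.

With passengers, one amino acid substitution can abolish staining while export continues, apparently by changing the fold and concealing epitopes. That requires an altered protein, however. Your mutations lie outside the coding sequence, so all four constructs make the same passenger in the same envelope.

Expect weaker translation to give dimmer cells, and read that as less surface passenger. Stain as planned, with your usual empty-vector control and identical imaging settings.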